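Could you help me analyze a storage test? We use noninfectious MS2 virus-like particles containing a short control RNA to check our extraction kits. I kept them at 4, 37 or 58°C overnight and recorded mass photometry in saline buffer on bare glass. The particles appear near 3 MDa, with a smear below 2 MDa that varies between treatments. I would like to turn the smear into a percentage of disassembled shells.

Most people would subtract a blank or the cold control and integrate what remains. However, with rAAV8, intact capsids bouncing on and off glass can give such a smear. Blanks miss it, and heating can suppress it by making capsids stick. That explanation is inferred and may not carry over to MS2, so test it first.

1. Plot every treatment with negative masses retained. Using mirrored windows around your particle mass, find U = unbinding/(binding + unbinding).
2. Check whether counts within 2 MDa on each side of zero rise and fall with U. If they do, suspect contact background, and don't assume that subtracting the negative side removes it.
3. Run sedimentation velocity at 230 and 260 nm. Report disassembly only if slower species appear, and test any RNA-sized peak with RNase.
4. If empty shells seem to increase, use empty-free stock or an internal standard to distinguish RNA release from selective loss of filled shells.
5. Compare runs with and without RNase for tethered cargo, and check absorbance after a gentle spin for aggregate losses.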